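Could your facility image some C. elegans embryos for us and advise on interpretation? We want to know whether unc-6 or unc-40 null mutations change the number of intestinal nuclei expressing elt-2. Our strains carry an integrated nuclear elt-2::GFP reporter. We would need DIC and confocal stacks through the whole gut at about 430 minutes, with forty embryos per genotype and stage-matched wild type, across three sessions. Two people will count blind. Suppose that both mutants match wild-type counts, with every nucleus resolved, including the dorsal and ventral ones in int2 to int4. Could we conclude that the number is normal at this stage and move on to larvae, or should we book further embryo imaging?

By about 430 minutes, the embryonic intestine is at or near its full complement of twenty cells, each with one nucleus. That number varies little, so forty embryos per genotype would readily expose a consistent gain or loss of even one nucleus. For matching counts to mislead, something would have to conceal a real difference in nearly every mutant embryo.

The likeliest candidate is geometry. UNC-6 and UNC-40 guide cell positioning, so mutant nuclei could lie above one another, allowing an extra nucleus to merge with its neighbour in the image. This would matter most in int2 to int4, where cells rearrange around the gut axis. However, the stacks span the whole gut, and the supposed result has every nucleus resolved, including those dorsal and ventral ones. A displaced nucleus is therefore still counted.

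Timing could also obscure the comparison, because the last divisions take the primordium from sixteen cells to twenty, and mutants might develop more slowly. Stage matching, with DIC showing morphology, addresses this. Any residual mismatch would also be more likely to create a difference than to cancel one exactly in both mutants across three sessions. Two blind counters make it unlikely that the expected number was simply read into the images.

Maternal rescue could hide a requirement in the offspring of heterozygotes, but both nulls can be maintained as homozygous strains, and nothing here suggests otherwise. The reporter is integrated, which removes the mosaic loss associated with arrays. GFP persistence could conceal a recent fall in expression, but the question concerns how many nuclei have turned on elt-2, and the reporter suits that purpose.

What remains is a limit on scope. Forty embryos could miss a defect affecting a few percent of animals, and normal counts do not establish normal positions or normal larval nuclear divisions. Neither point undermines the proposed claim.

On that result, it is sound to conclude that the number of elt-2-expressing intestinal nuclei is normal at this stage in both mutants. Move on to larvae without booking further embryo imaging.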